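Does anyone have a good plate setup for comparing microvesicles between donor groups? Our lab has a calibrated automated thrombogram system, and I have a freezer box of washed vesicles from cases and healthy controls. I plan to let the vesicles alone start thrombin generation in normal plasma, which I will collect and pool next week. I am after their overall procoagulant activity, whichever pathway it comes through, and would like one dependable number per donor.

Most people begin by leaving out corn trypsin inhibitor and phospholipid, then accepting anything that beats the blank. Both omissions are right, since the first reagent hides contact-pathway activity and the second flattens differences between donors. However, tissue factor pathway inhibitor (TFPI) in your pool will still smother weak samples. Expect many control curves to be unfinished at 90 minutes, with no endogenous thrombin potential and a peak inflated by the missing alpha-2-macroglobulin correction. Once lag times pass about 20 minutes, duplicates can disagree badly. Throwing those samples out just cuts off your low end.

The fix is to neutralise TFPI, in plasma that stays quiet by itself.

1. Bleed your donors into low-contact-activation citrate tubes, for example Sarstedt Monovette 0.106 M, and throw away the first tube. Don't assume any plastic tube will do.
2. Centrifuge at room temperature for 15 minutes at 2,000 g, pool, centrifuge again and freeze portions at −80°C.
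3. On the day, give the thawed plasma 15 minutes at 37°C with inhibitory antibodies against human TFPI. This is the step that counts most. Try 100 µg/mL, then adjust using weak samples and blanks.
4. Pipette 70 µL of that plasma, 20 µL Tris-buffered saline containing 0.5% albumin and 10 µL vesicles per well. Your calibrator needs the same treated plasma.
5. Warm the plate for 10 minutes, dispense calcium and fluorogenic substrate, and read for 90 minutes.

Use peak thrombin as your number. If you wonder how much comes from tissue factor, pretreat vesicles with an antibody that blocks it and see whether the lag lengthens, including a known positive sample.

This recipe rests on little data, particularly the tube advice, so make sure your treated blanks are flat and your controls finish before using precious samples. It won't tell you about TFPI regulation, a patient's own plasma or anyone's personal clot risk.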